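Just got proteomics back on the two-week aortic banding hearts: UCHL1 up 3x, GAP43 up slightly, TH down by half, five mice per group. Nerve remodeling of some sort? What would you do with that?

Possibly, but I wouldn't read the UCHL1 as nerves. Although it is the nerve marker PGP9.5, most of it appears to come from cardiomyocytes even in healthy mouse ventricle, so bulk levels don't measure innervation. Induction in stressed myocytes, and perhaps fibroblasts, is the likelier source of a threefold rise. Lower TH with slightly higher GAP43 could mean sympathetic fibers are losing their transmitter phenotype, or being lost with some sprouting. Hypertrophy also dilutes nerve protein per milligram.

First check peptide counts, missing values and individual mice, since TH and GAP43 are often near the detection limit. Compare the TH drop with the gain in LV mass: a 50% gain alone would lower it by a third. Then confirm TH and UCHL1 by western against total protein.

The most informative experiment is staining matched LV sections for UCHL1, TH and a second axonal marker such as synaptophysin, with WGA for cell outlines. Count only fibers outside myocytes, per myocyte as well as per area. UCHL1 above sham levels in myocytes or fibrotic patches means non-neuronal induction, preserved axons with weak TH suggest a phenotype change, and fewer fibers by both markers suggest denervation. Add GAP43 on adjacent sections before claiming sprouting.

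If you only have frozen tissue, norepinephrine content would support a sympathetic change, though it cannot separate depleted fibers from missing ones.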